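What can a quality check overlook? When nematodes are opened slowly in warm detergent and protease, their RNA can fragment, probably because their own nucleases have time to act. A concentration measurement looks normal, since it counts the fragments as well.

Controls for nasal swab tests can be equally blind. Enzymes in nasal fluid can degrade viral RNA on the journey to the laboratory, but a control made from clean virus lacks those enzymes. In both settings, material deteriorates during a delay, and the convenient check cannot register it.

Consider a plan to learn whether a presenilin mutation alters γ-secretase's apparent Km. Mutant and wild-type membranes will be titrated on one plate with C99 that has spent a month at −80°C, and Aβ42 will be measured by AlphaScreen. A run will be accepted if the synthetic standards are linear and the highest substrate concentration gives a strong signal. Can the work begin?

Again there is a delay, followed by checks that may not sense its effects. The top signal resembles the worm RNA yield, and the synthetic peptide resembles the clean virus. Both checks can pass while frozen C99, particularly after a week, gives scattered, lagging or stepped readings at low substrate. Aggregates probably inflate these readings by linking beads, and the resulting Km error, of unknown direction, might be credited to the mutation. Unlike the RNA cases, this one offers no known destructive enzyme to disable.

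The plan therefore needs two changes. Purify C99 for each run, and start both titrations as soon as it is neutralised and quantified. Then make proportional dilution of real reactions the acceptance test. For both genotypes, serially dilute low-substrate samples and read them against standards containing equal C99. Concentration multiplied by dilution factor should hold steady. If it does so over no range, repeat with newly purified substrate.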